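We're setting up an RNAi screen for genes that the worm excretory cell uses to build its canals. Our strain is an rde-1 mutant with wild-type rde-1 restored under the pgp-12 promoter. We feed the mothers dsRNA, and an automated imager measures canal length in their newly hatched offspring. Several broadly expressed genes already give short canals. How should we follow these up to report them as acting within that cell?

Scoring hatchlings means that knockdown happened in embryos, where pgp-12 and glt-3 reporters also mark other tissues. Those tissues might regain RNAi, so your hits, like pgp-12 rescues, only suggest autonomy. The risk is unmeasured, so image your fragment's reporter across whole-embryo development. Then retest hits by tagging each endogenous protein with ZF1 and expressing ZIF-1 from the cleaner, though late-starting, 785 bp T28H11.8 promoter. Because native ZIF-1 clears tagged proteins from early somatic cells, run tagged controls lacking the driver, and use zif-1(gk117) for proteins required that early.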